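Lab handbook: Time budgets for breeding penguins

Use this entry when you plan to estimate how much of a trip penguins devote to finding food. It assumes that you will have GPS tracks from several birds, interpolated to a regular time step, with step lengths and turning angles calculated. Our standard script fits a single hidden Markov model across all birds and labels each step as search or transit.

A budget taken straight from the script could count slow, winding swimming as transit, more for some birds than others. Pooled two-state models do this in some seals. It isn't established for penguins, so check your own tracks.

1. Fit pooled models with two and three movement states, keeping the best of 25 random starts for each. The extra state gives intermediate movement somewhere to go.
2. Name the three states focused search, broad search and transit, from the shortest, most winding steps to the longest and straightest. Describe both search states as putative foraging unless cameras or accelerometers confirm feeding attempts.
3. Compare search shares bird by bird. This step matters most, because a colony average can hide uneven changes.
4. Map the steps that change label. BIC alone cannot tell you whether they resemble search.
5. Keep two states if your conclusions agree. If they differ, report both budgets unless the maps show that the relabelled stretches are slow and winding. In that case, adopt three states and give each kind of search its own column.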